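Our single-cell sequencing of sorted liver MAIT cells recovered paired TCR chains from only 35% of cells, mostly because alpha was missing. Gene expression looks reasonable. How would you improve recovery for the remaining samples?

I'd first redo the TCR enrichment from leftover cDNA, amplifying alpha separately. Alpha transcripts are less abundant than beta, so they drop out first even when gene expression looks fine. Assuming a 5′ droplet workflow, check these before committing more samples:

1. Inspect the unfiltered contigs. If TRAV1-2 fragments are present but incomplete or rejected, try reassembly with TRUST4 or MiXCR.
2. Check V(D)J depth. Aim for at least 5,000 read pairs per cell, and try 10,000 if downsampling shows pairing is still rising.
3. If depth is saturated, re-enrich one library with nested TRAC primers. Improvement points to enrichment, while no change suggests the transcripts were never captured.
4. For poor capture, shorten digestion, keep cells cold, sort gently and load promptly at over 90% viability. For thawed cells, test a one to two hour rest on a split sample, accepting some expression changes.

Also check whether the beta-only barcodes have low UMI counts or high mitochondrial content, since damaged cells and ambient RNA can make pairing look worse than it is.

If pairing is essential and stays poor, use plate-based sorting with nested TCR PCR. Keep your existing beta-only cells, as CDR3 beta carries most MAIT diversity and remains useful for clonal tracking.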